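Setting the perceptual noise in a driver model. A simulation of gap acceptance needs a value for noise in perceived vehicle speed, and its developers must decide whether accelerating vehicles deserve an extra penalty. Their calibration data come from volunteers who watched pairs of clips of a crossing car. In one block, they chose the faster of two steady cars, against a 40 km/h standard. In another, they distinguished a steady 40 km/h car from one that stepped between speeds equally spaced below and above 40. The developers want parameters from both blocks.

The penalty depends chiefly on how the second block is scored. A car stepping from 36 to 44 km/h changes by 8, yet finishes only 4 above its partner, and volunteers can succeed on that difference alone. Treating the complete step as an ordinary threshold overstates noise by a factor of about 1.4 to 2. Expressing it relative to 36 adds more. The simulated drivers would inherit an impairment that the volunteers need not have.

1. Express stepping trials as d = final speed − 40 and steady trials as Δ = test speed − 40. Use road speeds in both.
2. Fit each volunteer's two psychometric functions and read them at 76% correct, where the decision signal is about 0.71 of its standard deviation. Tabulate d/40 and Δ/40, keeping 2d in a separately labelled column.
3. Obtain baseline noise from the steady block. With independent Gaussian noise on each estimate, d′ = Δ/(√2σ), so at this criterion σ is approximately Δ.
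4. Predict the stepping block from that noise. Comparing final speeds gives d′ = d/(√2σ), hence d/Δ = 1. Comparing the changes within clips gives d′ = 2d/(2σ), hence d/Δ = 0.71.
5. Estimate d/Δ within volunteers, with a confidence interval. Consider a penalty only if it is reliably above 1. If the interval is broad, run the simulation at both limits.
6. Validate the baseline with interleaved equal-speed trials in which one car travels longer and farther. Apply a binomial test against 50%. A preference for that car suggests distance judgements, and the reverse suggests duration judgements. Either would make σ doubtful as a measure of speed noise.

Evidence on viewers' actual strategies is limited, and matching thresholds do not identify one. If the model requires perception of the step itself, collect further trials with base speeds varied enough between clips to make start and end comparisons useless.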